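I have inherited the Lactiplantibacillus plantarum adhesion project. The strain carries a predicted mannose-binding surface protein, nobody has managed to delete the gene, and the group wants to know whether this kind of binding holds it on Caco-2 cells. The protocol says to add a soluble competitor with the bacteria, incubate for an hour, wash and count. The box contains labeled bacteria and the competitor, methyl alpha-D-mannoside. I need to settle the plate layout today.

I should run the ordinary competition as written and read a decrease as inhibition. The thing that would make me redesign it is a competitor able to hold a bacterium and a host cell at once. Full-length recombinant adhesins can do that, sometimes pushing attachment up by an order of magnitude. With one of those, I would check binding to both partners and, if needed, compare it with a shortened form that bound only the host.

My competitor is a small, single sugar. It occupies one binding pocket and has no second end with which to anchor the bacterium to the monolayer. There is no bridge to remove and no construct to make.

The plate needs a mannoside dilution series, untreated wells, and matching concentrations of an unrelated sugar to control for osmotic effects. I will divide bacteria per cell in mannoside by the matched control to get R, then calculate percent inhibition as 100 × (1 − R). A selective, dose-dependent fall would support mannose-dependent attachment. Assigning that attachment to this particular protein would still need genetic evidence.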